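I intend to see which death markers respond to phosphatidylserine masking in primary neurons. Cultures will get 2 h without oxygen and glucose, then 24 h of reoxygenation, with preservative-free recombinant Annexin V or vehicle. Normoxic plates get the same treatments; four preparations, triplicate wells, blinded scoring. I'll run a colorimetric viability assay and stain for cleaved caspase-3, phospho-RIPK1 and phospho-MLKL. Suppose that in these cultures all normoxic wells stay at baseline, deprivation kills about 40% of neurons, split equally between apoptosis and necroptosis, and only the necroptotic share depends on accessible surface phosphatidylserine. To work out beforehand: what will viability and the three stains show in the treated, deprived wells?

If I imagine getting a misleading result despite clean normoxic controls, I first suspect that masking never happened, since healthy neurons expose little phosphatidylserine and can't test it. Annexin V needs calcium, but ordinary neuronal media supply roughly 1.8 mM, which is ample. With an adequate dose present through reoxygenation, failure seems unlikely.

Next I wonder whether cells could be rescued while their stains stay positive. Phosphatidylserine exposure can follow MLKL activation, so protection at a purely terminal step could leave both phosphoproteins elevated. For the stains to stay unchanged, though, nearly all the rescued neurons would have to carry activated MLKL for many hours without dying. That is possible, but durable rescue more plausibly means that masking interrupts signaling that initiates or sustains necroptosis.

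Finally, could the spared neurons switch to apoptosis? That would erase the viability gain and raise cleaved caspase-3, but it would require substantial rerouting, and nothing in the stated model suggests that.

With effective masking, I therefore expect viability to rise from about 60% to about 80% of the normoxic value, allowing for the assay being a metabolic proxy for cell number. Cleaved caspase-3 should remain elevated at about the deprived vehicle level, because the apoptotic 20% still die. Phospho-RIPK1 and phospho-MLKL should both fall toward baseline, although that is less firmly fixed by the assumptions than the viability gain. I'd score positive cells per field as well as by percentage, so that retaining more neurons doesn't look like reduced apoptosis.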